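A stem-cell biologist would assume that withholding BMP4, the growth factor used to induce germ-cell precursors, must ruin the yield. I read that some rhinoceros cells do better without it in the second stage, possibly having had their fill during the first.

My other reading concerns snail neurons, which depolarise when given nitric oxide in isolation but hardly budge inside a ganglion. The tissue is already providing it, and blocking that production restores the response. Evidently adding none needn't mean that cells receive none.

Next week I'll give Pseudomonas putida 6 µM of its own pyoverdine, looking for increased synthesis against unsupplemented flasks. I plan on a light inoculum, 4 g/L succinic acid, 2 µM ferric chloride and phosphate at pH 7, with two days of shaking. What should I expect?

Again the recipient is also a source, so extra should achieve little. My iron-limited controls will bathe in their own messenger, as the ganglion does. That alone predicts a weak response, but pyoverdine also carries iron into cells, so I should expect an actual drop, concealing any induction.

My way of stopping background production is a different salt. Ferric chloride turns synthesis on, whereas fresh 2 µM ferrous sulfate can leave it off for both days, even in air without a chelator. I'll run both, pipetting pyoverdine first and just-dissolved, filtered iron afterwards. Provided our strain's ferrous controls grow without appreciable pigment, I expect an increase in that series, even after deducting my 6 µM.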